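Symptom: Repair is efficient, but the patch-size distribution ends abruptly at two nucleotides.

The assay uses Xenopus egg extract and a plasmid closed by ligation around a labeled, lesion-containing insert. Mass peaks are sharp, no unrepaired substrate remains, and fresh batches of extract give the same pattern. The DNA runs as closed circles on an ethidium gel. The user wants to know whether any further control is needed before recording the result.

Check topology first. Ligation yields relaxed DNA, on which this extract seldom makes longer patches, although they can be the majority on negatively supercoiled DNA. Fresh extract leaves that bias in place, and an ethidium gel confirms little beyond closure.

Corrective action:

1. Set aside half the substrate for mock treatment, and react the remainder with DNA gyrase plus ATP for about three hours at 37°C.
2. Phenol-extract and precipitate both samples. On an intercalator-free gel, the supercoiled sample should run faster.
3. Repair both with the lesion uncut, near 150 nM plasmid and 1.5 µg/µl protein. Verify completion at about an hour, and compare peak heights as fractions of total repair products.

If the cutoff persists, lower the downstream GC content and try another extract concentration. In either case, label the 5′ flank in a separate substrate, because upstream loss is common and invisible to downstream labels.

This behavior has had little independent testing, so rely on your paired comparison. Record each distribution with its topology, sequence and extract concentration.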